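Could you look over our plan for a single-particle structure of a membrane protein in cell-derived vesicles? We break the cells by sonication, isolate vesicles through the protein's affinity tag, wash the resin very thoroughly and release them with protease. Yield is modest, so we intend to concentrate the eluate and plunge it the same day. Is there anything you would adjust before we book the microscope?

What catches my eye is that only a concentrator stands between your resin and your grid. It retains everything above its cutoff, probably including debris that degrades images even after careful washing.

Insert a size-exclusion run, which can give much better contrast and distribution. Inject 0.5 ml onto Superose 6 Increase 10/300 in cold elution buffer. The vesicles will exit in the void, around 8.5–9 ml, ahead of smaller material. Concentrate that peak and plunge at once. Experience with this is limited, so check it against direct eluate at equivalent vesicle concentration and ice thickness.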